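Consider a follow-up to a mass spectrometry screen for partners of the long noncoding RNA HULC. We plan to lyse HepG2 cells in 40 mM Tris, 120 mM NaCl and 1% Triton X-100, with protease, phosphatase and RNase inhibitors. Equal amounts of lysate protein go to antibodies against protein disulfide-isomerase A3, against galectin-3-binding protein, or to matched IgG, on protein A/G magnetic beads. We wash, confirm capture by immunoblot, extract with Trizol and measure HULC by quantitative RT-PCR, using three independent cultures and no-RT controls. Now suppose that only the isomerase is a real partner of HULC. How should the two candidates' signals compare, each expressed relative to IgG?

Bead capacity is the first quantity to check. As a rough estimate, 1 mg of lysate contains tens of picomoles of an abundant protein such as the isomerase, while 5 µg of antibody offers about 60 pmol of sites. HULC, at perhaps hundreds of copies per cell, amounts to a few femtomoles. The antibody may saturate, but it should sample free and RNA-bound protein alike unless RNA masks the epitope. Even 1% recovery gives around ten million HULC molecules, ample for RT-PCR.

Nonspecific carriage is the competing signal. Washed IgG beads might retain roughly 0.01–0.1% of input, against perhaps 0.5% to several percent for a stable partner. Galectin-3-binding protein forms large oligomers and could add some background that IgG misses. To mimic a partner, however, it would need to raise retention roughly tenfold. A secreted glycoprotein without a strongly basic character is unlikely to do that in detergent and 120 mM salt.

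Dissociation also matters without crosslinking, because a complex lasting only seconds would disappear during washing. These conditions are mild, though, and a partner that survived an affinity screen will probably survive them too.

The isomerase should therefore show clear HULC enrichment over IgG, plausibly severalfold to tens of fold, while galectin-3-binding protein should stay near one, perhaps reaching twofold. With its capture confirmed by immunoblot, that low signal is an informative negative. Measuring an unrelated abundant transcript in the same eluates would show whether the isomerase's association is selective for HULC.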